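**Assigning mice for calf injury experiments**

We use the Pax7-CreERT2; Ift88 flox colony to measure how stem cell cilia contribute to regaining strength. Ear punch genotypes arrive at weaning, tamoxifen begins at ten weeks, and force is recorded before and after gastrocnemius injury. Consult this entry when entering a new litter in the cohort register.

1. Register only Cre-positive +/+ littermates as controls for Cre-positive flox/flox mice, and dose both with tamoxifen. This matches treatment while preserving both Ift88 copies in controls.
2. Label Cre-positive flox/+ mice "partial loss," and omit them or analyze them separately. One deleted copy can reduce ciliation and regeneration, so counting them as controls understates the knockout's effect.
3. If you retain them, compare ciliation percentages and recovery per mouse, because their deficit remains uncertain in size. Never merge groups after a nonsignificant test, since small cohorts miss real differences.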